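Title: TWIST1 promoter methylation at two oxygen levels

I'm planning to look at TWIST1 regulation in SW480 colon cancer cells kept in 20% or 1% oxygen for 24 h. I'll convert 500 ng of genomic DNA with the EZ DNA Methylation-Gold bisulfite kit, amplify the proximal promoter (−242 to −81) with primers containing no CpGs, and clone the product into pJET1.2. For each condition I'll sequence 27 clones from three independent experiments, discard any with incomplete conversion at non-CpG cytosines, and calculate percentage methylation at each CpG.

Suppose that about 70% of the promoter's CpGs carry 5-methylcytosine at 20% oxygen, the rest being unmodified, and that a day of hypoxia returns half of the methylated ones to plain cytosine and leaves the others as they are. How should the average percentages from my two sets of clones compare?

Expect about 70% methylation at 20% oxygen and about 35% at 1% oxygen, with some sampling scatter from using 27 clones per condition.

Bisulfite converts plain cytosine to uracil, which is sequenced as T, while 5-methylcytosine still reads as C. Returning half of the methylated sites to plain cytosine therefore halves the signal, and your CpG-free primers should amplify both forms similarly.

5-Hydroxymethylcytosine also reads as C and would hide the loss if demethylation stopped at that stage. In your scenario, though, every site is either methylated or unmodified in both conditions, so it contributes nothing. The hypoxic clones should show a drop of roughly 35 percentage points.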